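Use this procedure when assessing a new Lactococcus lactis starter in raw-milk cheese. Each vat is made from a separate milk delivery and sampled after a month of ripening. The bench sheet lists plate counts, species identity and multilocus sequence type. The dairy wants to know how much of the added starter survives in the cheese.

1. Culture every milk delivery before adding starter, and save isolates. Native lactococci may share its sequence type and supply every colony even when the starter has died. How often this happens is uncertain, so check locally.
2. Compare starter and native genomes, and validate a marker that separates them. A few conserved genes cannot establish origin.
3. Test random cheese colonies for that marker, because strains may be mixed. Fourteen detect a 20% minority about 95% of the time.
4. Multiply total CFU by the matching fraction, so that only the starter is counted.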